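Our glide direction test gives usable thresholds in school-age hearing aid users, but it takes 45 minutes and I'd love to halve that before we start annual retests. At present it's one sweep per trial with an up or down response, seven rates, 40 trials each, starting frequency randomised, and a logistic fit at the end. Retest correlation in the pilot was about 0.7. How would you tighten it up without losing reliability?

I'd switch to a Bayesian adaptive procedure such as QUEST+, with about 120 trials split into two runs of 60. At your current pace that's roughly 20 minutes. Several of your seven rates probably sit near chance or ceiling for any given child, so you can lose many of those trials at little cost.

Work in log sweep rate, set guessing near 50%, and take the slope and a broad threshold prior from your pilot. Let lapses vary and define threshold at about 65 to 70% correct, since children often plateau well below perfect. Keep randomising frequency, but have rises and falls span the same ranges so pitch height can't give the answer away. Begin with about ten practice trials with feedback, make every tenth test trial easy to monitor attention, and give a short break between runs. Fit both runs together, adding a third only if they clearly disagree.

Before programming anything, refit your pilot data using only the first half of each session. If the retest correlation stays near 0.7, the later trials are adding little, and simply stopping at 140 may do. Also compare thresholds from odd and even trials. If those agree much better than the two visits do, the main limitation is day-to-day variation, which extra trials won't fix.

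Plot pilot accuracy against frequency and rate for each direction too. Despite randomisation, listeners tend to call high sounds "up", which can mislead an adaptive track. If the directions slope oppositely against frequency, or steep falls get worse, play a reference, then its copy and reversal in random order, and ask which differed. That largely avoids the bias but adds a few minutes and no longer tests labelling. Otherwise, keep the single sweep.

If you can't run QUEST+, two interleaved two-down, one-up staircases of 60 trials each, followed by your logistic fit, are a good substitute. Four fixed rates with 30 trials each would also work, but only if the children's thresholds cluster fairly tightly.

Try the short version twice, a week or two apart, in about 20 children, and calculate limits of agreement. A correlation of 0.7 is workable for group comparisons but marginal for tracking individuals, so you'll want to know how large a real change must be. At each annual visit, check the aids in a test box and record their settings, especially frequency lowering and feedback cancellation, as both can alter a glide.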